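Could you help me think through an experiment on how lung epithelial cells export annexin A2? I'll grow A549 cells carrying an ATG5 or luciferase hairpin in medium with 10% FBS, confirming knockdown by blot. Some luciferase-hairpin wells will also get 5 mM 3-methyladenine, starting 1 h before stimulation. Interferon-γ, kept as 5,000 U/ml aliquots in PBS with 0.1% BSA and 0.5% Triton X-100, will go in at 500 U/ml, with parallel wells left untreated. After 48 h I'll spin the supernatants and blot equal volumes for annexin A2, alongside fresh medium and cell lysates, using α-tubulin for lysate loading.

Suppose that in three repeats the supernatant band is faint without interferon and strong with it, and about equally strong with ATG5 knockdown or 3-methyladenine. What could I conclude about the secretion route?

Triton X-100 dissolves cell membranes at around its critical micelle concentration, roughly 0.015%. Taking your interferon from 5,000 to 500 U/ml is only a tenfold dilution, so every stimulated well will contain 0.05% Triton. Serum binds some detergent, but 10% FBS is unlikely to protect cells at that dose for 48 h. They will lyse and spill their abundant annexin A2, while the untreated wells stay intact.

You could therefore conclude nothing about the secretion route. Lysis alone predicts a strong band with interferon that ignores both ATG5 knockdown and 3-methyladenine, so this pattern would not demonstrate autophagy-independent export. Spinning won't remove solubilised protein, and lysate tubulin doesn't measure leakage, although you would probably notice few cells left to harvest.

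Use detergent-free interferon in PBS with BSA, and give the controls the same vehicle. Measure LDH release and probe the supernatants for tubulin to confirm that the cells remain intact. If annexin A2 still rises, the knockdown and inhibitor comparisons can then tell you about its route.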